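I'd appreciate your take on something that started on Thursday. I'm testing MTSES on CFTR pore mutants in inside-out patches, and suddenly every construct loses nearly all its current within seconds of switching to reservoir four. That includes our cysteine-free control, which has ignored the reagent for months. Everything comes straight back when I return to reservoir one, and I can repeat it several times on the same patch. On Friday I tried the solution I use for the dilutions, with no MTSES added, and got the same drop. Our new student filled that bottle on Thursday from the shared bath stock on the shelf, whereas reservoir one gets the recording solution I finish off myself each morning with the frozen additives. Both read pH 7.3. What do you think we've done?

You've almost certainly left the ATP out of reservoir four. The shelf stock lacks your frozen additives, presumably MgATP and perhaps PKA. CFTR closes within seconds without ATP and reopens when it returns, which explains the reversible drop in every construct, even without MTSES.

- To confirm, add your usual MgATP to some of the student's solution, check the pH and run it through reservoir four. The drop should disappear.
- If it persists, run reservoir one's solution through that line. A drop then means you should replace the tubing, while no drop points to the bottle.

From now on, split each morning's finished solution between the reservoirs and add MTSES just before use. Label the shelf stock "no ATP", and repeat the MTSES applications made since Thursday, because closed channels may react differently.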